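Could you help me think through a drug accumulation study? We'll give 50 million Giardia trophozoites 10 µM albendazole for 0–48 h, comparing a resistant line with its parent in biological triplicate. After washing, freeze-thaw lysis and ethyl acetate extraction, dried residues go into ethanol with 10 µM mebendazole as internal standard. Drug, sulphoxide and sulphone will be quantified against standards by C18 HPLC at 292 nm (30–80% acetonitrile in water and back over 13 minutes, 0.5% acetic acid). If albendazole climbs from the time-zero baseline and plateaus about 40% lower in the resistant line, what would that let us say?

Your mebendazole goes in after extraction, so it corrects for injection and detector variation but not for drug lost during washing, lysis or extraction. Absolute amounts will therefore run somewhat low. To create your difference, however, recovery would have to be consistently 40% poorer from the resistant line. These are similar pellets of the same organism handled identically, and albendazole extracts well into ethyl acetate, so proportional losses should largely cancel. Tube-to-tube variation will appear as scatter among your triplicates.

Provided the gap clearly exceeds that scatter, you could say that the resistant line accumulates about 40% less unchanged albendazole than its parent under the same exposure. Report it as cell-associated drug per number of cells harvested at each time point. That is consistent with reduced drug accumulation contributing to resistance, although it doesn't establish how much of the resistance it explains.

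The plateau reflects the balance of entry, exit, binding and metabolism, and your metabolite peaks will help narrow those down. If sulphoxide and sulphone rise enough in the resistant line to make up the missing albendazole on a molar basis, greater oxidation is the likely explanation. If they fall in proportion to the drug, that favours reduced entry or retention. If they fall disproportionately, the resistant line may also oxidise less drug or export the products faster. Plot all three compounds and their molar sum over time for each line.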